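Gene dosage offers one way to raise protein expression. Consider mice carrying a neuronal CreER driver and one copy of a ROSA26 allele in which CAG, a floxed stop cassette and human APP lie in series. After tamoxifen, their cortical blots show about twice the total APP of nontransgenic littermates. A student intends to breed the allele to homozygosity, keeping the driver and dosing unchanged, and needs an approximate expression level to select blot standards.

Ordinary dosage scaling is appropriate. Scaling becomes unsafe when a prediction is carried from one Cre-dependent tTA converter to another, since an untested chain of driver, converter and tetO responder can be silent even with a stronger promoter. In these mice, Cre uncovers APP directly, and the student is adding a second copy of an allele that already expresses. No new link is being introduced.

First subtract the endogenous contribution, then double the remainder, and finally restore the endogenous contribution:

Homozygous fold expression ≈ 1 + 2 × (heterozygous fold expression − 1).

A heterozygous value of 2 therefore predicts about 3. The estimate is approximate, because each copy must recombine and blot measurements vary, so a result of three- to fourfold would be unsurprising.

Standards spanning 0.5–4 times endogenous are suitable, and any sample near the top can be diluted and rerun. Probe with Y188, normalize to GAPDH and divide by the mean nontransgenic ratio. The student can set up the homozygous matings as planned.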